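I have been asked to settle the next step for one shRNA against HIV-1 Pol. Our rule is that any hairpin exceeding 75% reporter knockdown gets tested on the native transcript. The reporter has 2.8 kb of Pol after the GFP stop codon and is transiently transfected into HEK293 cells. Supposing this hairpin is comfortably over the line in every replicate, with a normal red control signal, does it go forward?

I would worry about this reporter if I were about to reject something. Most Pol hairpins show less knockdown in these cells on an insert that long than on a fragment of about 500 bp, so good ones can fall short of the cutoff. Mine, however, would already have passed. If its score is an underestimate, correcting it gives the same answer, and I am not ranking it against anything. A new clone would only delay the test that matters. I will send it straight to native confirmation.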